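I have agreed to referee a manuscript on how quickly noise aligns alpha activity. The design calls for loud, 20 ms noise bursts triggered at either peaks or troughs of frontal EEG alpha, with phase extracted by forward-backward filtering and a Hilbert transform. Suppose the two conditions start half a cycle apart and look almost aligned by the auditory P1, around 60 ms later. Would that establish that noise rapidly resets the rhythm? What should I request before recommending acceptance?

I would expect that picture from this analysis. With loud, brief sounds at opposite alpha phases, zero-phase filtering gives condition means that are on target at onset and only a few tens of degrees apart at P1. A causal estimate, restricted to past samples, leaves the same trials close to half a cycle apart. So the headline depends on the estimator.

My first suspect is the filter's reach into the future, which could carry later evoked activity back to P1 and draw both conditions toward one angle. A real reset that the causal estimate is slow to follow is also conceivable. I would ask for the same reanalysis in either case.

The authors should keep their present estimate and add an endpoint-corrected Hilbert transform on identical trials:

1. Cut two raw windows per trial, one ending at burst onset and one at P1.
2. Fourier transform each window, set negative frequencies to zero and double the positive ones.
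3. Multiply by the complex response of a causal band-pass covering 0.75 to 1.25 times that participant's alpha frequency.
4. Transform back and read the angle of the final sample.

They should then tabulate each condition's circular mean, and the separation between conditions, for both methods at both times. Agreement throughout would make the choice of method unimportant, but I expect a split at P1.

I must also head off two misreadings. Accurate onset phases cannot vouch for the P1 result, since the methods agree at onset even when they part later. Nor does convergence at P1 show faulty triggering. If onset is on target, I have no reason to demand new recordings. And I should not let them simply declare the causal value correct.

I will recommend major revision, asking them to keep the data, label P1 phases by estimator, and present resetting as a hypothesis.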